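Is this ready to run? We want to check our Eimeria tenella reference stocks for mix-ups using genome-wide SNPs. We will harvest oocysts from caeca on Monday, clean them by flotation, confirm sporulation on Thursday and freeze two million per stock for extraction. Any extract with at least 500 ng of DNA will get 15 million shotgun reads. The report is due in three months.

Look at your acceptance rule, which lets a bulk quantity vouch for one ingredient. Whatever accompanies that ingredient through purification raises the figure too. A calcium precipitate from seaweed, weighed as alginate, can greatly exaggerate the yield because other material comes down with it.

Your fellow travellers are probably chicken and bacterial DNA. An extract could pass easily yet give under 1× nuclear depth, leaving too few reliable genotypes to compare stocks.

Change the schedule before starting. Thursday's freeze should preserve the contaminants, whereas continued storage improves parasite coverage, probably as they decay. Leave the oocysts in 2% potassium dichromate at about 21°C with agitation until five weeks after harvest. The supporting evidence is narrow, but plan on roughly 9×, with no meaningful extra loss to organellar reads. Then wash and bead-beat. Two million sporulated oocysts hold about 1 µg, so question any large excess, and check the mapped fraction in a shallow pilot before sequencing everything.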